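Remove nucleic acids from cell-derived samples before digesting with chondroitinase ABC

In chondroitin/dermatan sulfate enriched from conditioned medium by anion exchange, chondroitinase ABC can leave mainly octasaccharide linkage remnants, even after overnight digestion. An LC-MS/MS search that stops at the expected hexasaccharides then misses the main forms.

Nucleic acids are polyanions, so they co-purify with glycosaminoglycans on anion exchange, and even centrifuged, serum-free medium can contain them. In such preparations, they can inhibit the lyase and crowd the chromatogram.

Remove them before adding the lyase. Treat 20 µg of glycosaminoglycan with 20 mU benzonase in 50 mM Tris-HCl, pH 8.0, 1 mM CaCl2 and 2 mM MgCl2 for 2 hours at 37 °C. Heat-inactivate and spin at 500 × g for 2 minutes. Wash the supernatant three times with water on a 10 kDa filter, at 5000 × g for 5 minutes each. This procedure reduces oligonucleotide interference and restores digestion. Keep the heating and washes, since they may contribute to the benefit. It takes about three hours and could lose short chains, so try a smaller cutoff if those matter.

Some longer remnants can survive even after cleanup, and a search finds only what its mass list contains. Include remnants of six to fourteen sugars, with sulfated and sialylated forms. A workable approach is to match theoretical masses within 15 ppm and verify the hits manually. A wider search does not remove oligonucleotide interference.

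The shift to octasaccharides occurs in pronase-digested material from rat INS-1 832/13 insulinoma cells. Its size probably depends on nucleic acid load and lyase dose, so octasaccharide dominance shouldn't be assumed in every preparation. With similar material, take the precaution anyway, since it costs less than missing glycopeptides or mistaking incomplete digestion for biology.

To check an existing protocol, repeat the search with the wider list and sum the intensity for each remnant size. If longer forms are substantial or the signal is poor, add the nuclease and wash. If that fails, test more or fresh lyase against a standard and look for hyaluronan, which may compete for the enzyme.

Purified standards known to be free of nucleic acid need no nuclease. If a broad search already shows about nine-tenths of the linkage signal as hexasaccharides and the chromatogram is clean, keep your protocol and center the analysis on hexasaccharides. Otherwise, treat cell-derived samples with nuclease, wash, and search for longer remnants from the start.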